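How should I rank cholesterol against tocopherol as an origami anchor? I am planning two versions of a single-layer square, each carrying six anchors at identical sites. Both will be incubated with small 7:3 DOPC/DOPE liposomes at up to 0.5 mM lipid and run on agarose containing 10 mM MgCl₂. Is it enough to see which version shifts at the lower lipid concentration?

Best answer: Most people would run the two titrations side by side and pick the earlier shift. However, at that magnesium level, origami can bind these liposomes with no anchor at all. Both versions could look effective while the background hides their difference. This rests on gel pictures rather than binding measurements, and not every lab gets the same result, so test your square.

Run an anchor-free version with zero and 0.5 mM lipid, both in your normal buffer and without magnesium. Don't add extra salt to the normal buffer, as it might conceal the sticking.

For the magnesium-free arm, exchange the origami into 50 mM HEPES, 500 mM NaCl, pH 7.6, using a 100 kDa filter, and make the liposomes in that buffer. Run 1.5% agarose in magnesium-free 0.5× TAE at 65 V for 1.5 hours in ice water.

If the bare square is unshifted in normal buffer, proceed as planned. If both arms shift, find the other cause. If only the magnesium arm shifts, confirm folding by AFM and a sharp lipid-free band, then rank the anchors without magnesium.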